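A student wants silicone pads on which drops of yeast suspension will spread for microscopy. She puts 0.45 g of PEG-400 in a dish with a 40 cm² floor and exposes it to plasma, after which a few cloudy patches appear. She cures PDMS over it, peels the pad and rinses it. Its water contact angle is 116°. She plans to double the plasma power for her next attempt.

**What should she calculate before changing the power?**

She should find the liquid's depth. In micrometres, this equals 10,000 times the mass in grams, divided by the product of density (1.123 g/cm³) and floor area in cm². Hers comes to about 100 μm, whereas successful transfer calls for 20–30 μm.

**Why does depth matter when plasma reaches only the surface?**

The surface skin has to close and then carry the uncured silicone. Its wrinkles dip about 20–50 μm, so they can probably rest on the bottom only in shallow liquid. That explanation is inferred from wrinkle size. Her patchy skin and silicone-like angle both point to excess depth, which a change of power does not address.

**How should she prepare the next dish?**

She should activate it with Ar/O2 plasma, weigh it and flood it with 4 g of PEG. She should then drain it under vacuum, opening downward at 35°, for about an hour, adjusting the time to retain 88–136 mg. After plasma treatment, she should cast only if the skin is matte and closed.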